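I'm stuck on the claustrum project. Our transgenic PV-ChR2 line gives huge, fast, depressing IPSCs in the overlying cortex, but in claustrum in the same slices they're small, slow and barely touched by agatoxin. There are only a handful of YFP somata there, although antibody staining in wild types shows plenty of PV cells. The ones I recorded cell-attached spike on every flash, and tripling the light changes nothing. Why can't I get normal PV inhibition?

Your line probably misses most claustral PV cells, and where a transgene labels sparsely, it can mark a different cell type. Your slow, agatoxin-resistant IPSCs suggest that here. The few labeled cells already fire reliably, so more light cannot help.

Stain for PV and YFP in the transgenic itself, using the overlying cortex as your control. Also record YFP cells whole-cell in both regions of the same slices. Broad spikes, adaptation and high input resistance only in claustrum would point to another type.

- If many PV cells lack YFP, switch to knock-in PV-Cre mice, inject about 50 to 100 nL of Cre-dependent ChR2 AAV into claustrum, and wait three weeks.
- If the YFP cells lack PV or are not fast-spiking, don't treat your existing IPSCs as typical PV inhibition.
- If PV staining itself is sparse, check age and claustral boundaries against your wild types.

Without PV-Cre mice, try a PV enhancer AAV, validated by staining, or paired recordings from fast-spiking cells.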